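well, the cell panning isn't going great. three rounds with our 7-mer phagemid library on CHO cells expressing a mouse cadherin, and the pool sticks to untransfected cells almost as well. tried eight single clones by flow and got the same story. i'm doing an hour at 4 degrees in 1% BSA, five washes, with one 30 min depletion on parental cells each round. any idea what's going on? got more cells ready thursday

Most likely CHO binders are swamping the selection, since one short depletion removes only a fraction. The cadherin could also be scarce or damaged, so check that first by staining cells harvested exactly as for panning with an ectodomain antibody. Strong staining points to depletion, while weak staining means fixing the harvest or sorting high expressers.

For Thursday, I'd do this:

- Restart from round one output or the naive library, as round three is probably overrun.
- Deplete three times for 30 to 60 minutes, each on about ten million fresh parental cells, then select on one to two million transfectants.
- Keep 1 to 2 mM calcium throughout, in HEPES-buffered saline, because cadherins need it to hold their shape. Avoid trypsin/EDTA, and pan on monolayers if lifting costs you signal.
- Wash eight to ten times, keeping five for a naive first round, and change tubes before eluting.

Include empty phagemid particles in your next flow run. If they stick too, the background is in the assay, so lower the phage input and gate out dead cells.

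Compare output titers on both lines each round. If transfectants aren't several-fold ahead after two more rounds, alternate cells with purified cadherin ectodomain, or sequence both outputs to find rare specific clones.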